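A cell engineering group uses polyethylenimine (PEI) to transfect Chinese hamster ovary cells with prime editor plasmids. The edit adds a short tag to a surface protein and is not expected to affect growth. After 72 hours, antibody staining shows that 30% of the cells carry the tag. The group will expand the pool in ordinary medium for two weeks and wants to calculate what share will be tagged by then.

The cells that get edited tend to be those that took up the most PEI and DNA, so they are also the likeliest to stall or die. Inheritance alone therefore cannot keep their share constant.

Start with an edited share p and an unedited share 1 − p. Let unedited cells double n times while edited cells manage n − d doublings. The populations become p × 2^(n − d) and (1 − p) × 2^n. Dividing the first by their sum gives:

Late fraction = p/[p + (1 − p)2^d].

With p = 0.30, one lost doubling leaves about 18%, even if the tag is harmless.

Evidence for this decline is limited and comes from HEK293 cells, with toxicity only inferred. For hamster cells, stain every three days and plan from the settled value. To check the tag itself, mix sorted, recovered positives and negatives 1:1 and follow them for twelve days. A constant ratio implicates delivery. In that case, use a gentler reagent or integrate a selectable editor, driven by CAG because integrated CMV editors can perform poorly.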